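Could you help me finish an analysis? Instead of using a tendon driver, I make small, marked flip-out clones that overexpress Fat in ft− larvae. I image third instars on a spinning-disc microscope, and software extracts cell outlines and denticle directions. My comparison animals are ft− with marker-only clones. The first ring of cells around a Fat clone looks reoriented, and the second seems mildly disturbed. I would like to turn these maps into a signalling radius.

Before quoting a radius, find out what those clones do when Fat has nothing to bind. Outlying cells can differ from a mutant baseline without receiving a signal, so your second ring may be misleading.

1. Induce the same Fat clones in ds− larvae. This is the essential addition.
2. Induce marker-only clones in ds− larvae as their baseline, since ds− and ft− patterns differ. Match backgrounds, induction and imaging throughout.
3. Score blind as (denticles pointing away from the clone − those pointing toward it)/(all denticles). Compare equivalent rows, omit cells between clones, and average within each larva.
4. For each ring, calculate (Fat clones − marker clones in ft−) − (Fat clones − marker clones in ds−), with a confidence interval across larvae.
5. Extend the radius only through consecutive rings that retain a shift in the same direction.

Confirm that the first ring in ds− animals is not clearly repolarised, and that second-ring changes in ft− animals follow their inner neighbours. The subtraction assumes similar side effects in both mutants, so state that with your radius.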